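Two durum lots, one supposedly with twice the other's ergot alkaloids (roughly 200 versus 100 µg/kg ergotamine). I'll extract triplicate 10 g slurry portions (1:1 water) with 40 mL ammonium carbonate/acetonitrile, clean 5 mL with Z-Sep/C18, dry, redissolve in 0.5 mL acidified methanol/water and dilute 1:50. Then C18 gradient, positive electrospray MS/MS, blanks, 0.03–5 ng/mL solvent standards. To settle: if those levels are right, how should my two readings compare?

If your ratio came out wrong despite clean blanks and a good calibration line, I would first suspect the electrospray, because solvent standards can't reveal suppression or enhancement by wheat components. Each portion contains 5 g of grain in about 45 mL of liquid. After tenfold concentration and fiftyfold dilution, you inject the equivalent of roughly 22 mg of grain per mL, already cleaned with sorbent and then separated on a gradient. Matrix effects should be modest at that loading. More importantly, a shared effect cancels in the ratio. To erase the difference, the richer lot would have to lose half its response relative to the other, which is implausible for two durum extracts treated alike.

Working further back, those controls would also miss losses during clean-up and drying, or conversion of ergotamine to ergotaminine. However, alkaline acetonitrile extracts these alkaloids well, Z-Sep/C18 is a reasonable clean-up in that solvent, and any fractional loss should be similar for both lots. Epimerisation would distort the comparison mainly if one set stood much longer or warmer, so keep the vials cool and dark and watch both peaks.

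The last possibility is that the dilution leaves you outside the calibration range. The richer portion holds 1 µg of ergotamine, giving about 22 ng/mL in the extract, 220 ng/mL after redissolving and 4.4 ng/mL in the vial. The other gives 2.2 ng/mL. Both fit, although the higher one is near your top standard and would need further dilution if the lot is richer than stated.

Your readings should therefore stand at about 2:1, roughly 4.4 and 2.2 ng/mL at full recovery, and probably somewhat lower together in practice. A spiked portion would help establish the absolute concentrations, but the comparison should hold as planned.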